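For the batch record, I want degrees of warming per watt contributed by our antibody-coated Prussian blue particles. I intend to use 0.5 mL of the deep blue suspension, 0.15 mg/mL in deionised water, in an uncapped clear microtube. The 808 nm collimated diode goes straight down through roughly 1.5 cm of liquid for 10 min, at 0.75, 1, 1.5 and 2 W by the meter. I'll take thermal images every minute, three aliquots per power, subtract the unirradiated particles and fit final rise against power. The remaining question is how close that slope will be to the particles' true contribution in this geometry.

I'll follow the light from the meter downwards. With the cap off, about 2% reflects at the surface and the rest enters, provided the beam fits the opening. Could water or plastic take enough to matter, given that an unirradiated control cannot remove their heating? Water absorbs roughly 0.02 per centimetre at 808 nm, so even alone it would capture only about 3% over this depth. In a deep blue suspension, the particles absorb most of the light within the first several millimetres, leaving water around 1% or less. The clear tube absorbs little and is mostly shaded.

The absorbed light becomes heat, which leaves through the walls and by evaporation. Those losses belong to the geometry being specified, although evaporation may flatten the response somewhat at 2 W. The camera reads the surface, but convection and conduction over ten minutes should make that a reasonable measure with a consistent view.

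I expect the slope to be close to the particles' true contribution, with direct water and tube heating accounting for roughly a few percent at most. I would record it as the ten-minute surface rise per incident watt over 0.75 to 2 W, stating the concentration, volume and open tube.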